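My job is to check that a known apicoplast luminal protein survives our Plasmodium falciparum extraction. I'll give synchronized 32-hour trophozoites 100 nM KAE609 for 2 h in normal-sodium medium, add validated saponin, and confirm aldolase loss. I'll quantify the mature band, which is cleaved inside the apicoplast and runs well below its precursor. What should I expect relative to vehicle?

I notice that one protein's response is certifying a treatment applied to another. That misleads when something needing a stronger input stays put, and its staying is taken to mean that it couldn't move. With KAE609, cytosolic protein can survive 100 nM and pass for organellar, though 1 µM would remove it.

Could that change my answer? Any precursor still in the cytosol might well be incompletely released. But it runs elsewhere on the gel, and the band I'm measuring arises only after import. Leftover cytosol can't add to it, and I'm making no claim about the cytosolic share.

I expect the mature band to be about as strong as in the vehicle pellet, with aldolase gone. I'll keep to 100 nM, load equal parasite equivalents, and compare the mature band between pellets after normalizing to the membrane protein EXP2.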